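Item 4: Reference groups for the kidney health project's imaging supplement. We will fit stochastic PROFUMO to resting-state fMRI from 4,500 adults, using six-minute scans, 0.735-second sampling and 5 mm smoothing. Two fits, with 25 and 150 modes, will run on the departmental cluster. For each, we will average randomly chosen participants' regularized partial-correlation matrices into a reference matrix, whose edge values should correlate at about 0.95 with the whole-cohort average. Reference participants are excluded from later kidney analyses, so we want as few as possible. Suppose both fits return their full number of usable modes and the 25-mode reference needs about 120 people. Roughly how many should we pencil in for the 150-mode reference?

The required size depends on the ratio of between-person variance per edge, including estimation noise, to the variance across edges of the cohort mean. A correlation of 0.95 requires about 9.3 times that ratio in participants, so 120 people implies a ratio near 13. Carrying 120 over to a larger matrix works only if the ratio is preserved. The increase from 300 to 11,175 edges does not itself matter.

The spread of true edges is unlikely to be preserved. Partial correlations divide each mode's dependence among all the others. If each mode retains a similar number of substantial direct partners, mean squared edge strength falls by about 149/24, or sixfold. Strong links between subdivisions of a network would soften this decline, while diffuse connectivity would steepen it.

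When the model extracts time courses, however, it compresses all activity assigned to a mode into one signal. At 25 modes, distinct subcomponents are merged, and person-to-person differences in the blend can appear as spurious edges. At 150, overlapping modes can carry those subcomponents separately. The edges are then different quantities, so neither their strength nor their scatter can safely be scaled from the smaller fit.

First principles do not say whether this outweighs the difficulty of estimating more partial correlations from about 490 volumes. The answer comes from limited experimental evidence on stochastic PROFUMO: in large cohorts, agreement between individuals tends to rise steeply from 25 to 150 modes, short scans included. Separation of signals is the likely explanation, although shrinkage towards the group may contribute. A variance ratio of about one is a cautious planning value, and implies nine or ten participants.

Pencil in about 10 participants, far fewer than 120. Because the ratio could be higher in this cohort, confirm the 0.95 target with repeated random subsets before removing anyone from the kidney analyses.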